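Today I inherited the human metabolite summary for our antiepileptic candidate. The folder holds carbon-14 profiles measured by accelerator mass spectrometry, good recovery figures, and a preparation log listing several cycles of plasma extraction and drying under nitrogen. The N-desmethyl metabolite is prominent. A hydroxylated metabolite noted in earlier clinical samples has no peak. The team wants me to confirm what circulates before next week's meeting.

A quick sign-off could omit a real metabolite and credit its share to another. Those drying cycles may have converted the hydroxylated compound to the N-desmethyl one, and recovery would look just as good.

So I need plasma that escaped that treatment. I will request untouched frozen samples covering the same times, deproteinize them once on ice, and run high-resolution LC-MS right away against the worked-up material. Finding the compound only in the untouched samples would establish that it circulates, though not how much. Until then, I can claim only that it was undetected after processing.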